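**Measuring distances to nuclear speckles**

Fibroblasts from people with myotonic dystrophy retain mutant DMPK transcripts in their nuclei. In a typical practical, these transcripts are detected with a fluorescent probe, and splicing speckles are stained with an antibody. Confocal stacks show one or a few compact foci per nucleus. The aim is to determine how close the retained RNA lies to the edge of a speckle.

An RNA focus can mislead when it is used as a stand-in for its gene, because transcripts may collect far from where they were made. Claims about allele position therefore need DNA FISH in the same cells. Here the object of interest is the retained RNA, which the probe locates directly, so no locus probe is required. Confirm that RNase removes the signal, segment both channels, and measure the three-dimensional distance from each focus centre to the closest speckle boundary. Report the distribution as the position of the RNA relative to speckles.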